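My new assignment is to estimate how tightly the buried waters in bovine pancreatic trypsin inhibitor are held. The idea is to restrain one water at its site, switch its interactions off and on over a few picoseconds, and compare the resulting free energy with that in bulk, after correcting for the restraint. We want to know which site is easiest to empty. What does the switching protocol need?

Negative-smoothness enveloping distribution sampling dissipates less than linear coupling in fast hydration, but inside a protein that's only a possibility. I'll try both, with 50–100 switches each way and identical snapshots, soft cores and durations.

I need U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]. The end-state means μ and standard deviations σ of U_B−U_A give E = (1−λ)μ_A + λμ_B and s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Afterward I add μ_B to ΔG(A→B).

If bootstrapping shows clearly lower direction-averaged work, and forward and sign-flipped reverse works overlap, I'll change over. If not, I'll stay linear and slow down until they overlap.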